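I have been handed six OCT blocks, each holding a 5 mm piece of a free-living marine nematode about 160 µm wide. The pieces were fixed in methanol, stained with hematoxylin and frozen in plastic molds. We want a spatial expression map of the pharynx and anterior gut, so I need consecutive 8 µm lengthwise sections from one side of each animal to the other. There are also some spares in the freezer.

How much room for error do I have? Full-length sections number about (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. That gives me 20 if the worm is level, about 9 at 1°, and none at 2°. I cannot assume that these froze so nearly parallel to the mold bottom. Squaring the block to the blade would only align the OCT, and capping it would leave the worm just as crooked.

So I should cut the plane first and then put the worm on it.

I will freeze plain OCT on the chuck and section it until I have a complete flat surface larger than the piece. Then I will lock the head angle and mark the chuck's rotation, because changing either loses that plane.

Following the stain, I will free the piece from its block while keeping it cold. As much old OCT as possible must come off, since a lump underneath would tip it again. I will lay it down with its whole length touching the bed, letting any bow soften just enough to settle. Then I will add a little chilled OCT and freeze it at once, without melting the bed.

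After retracting the head, I will reseat the chuck at its mark, let the temperature equilibrate, and approach at 8 µm, collecting from the first trace of tissue. Both ends should show within a few sections of each other. A short profile that migrates means tilt, and islands suggest bowing. Sections can share a capture area, but overlapping OCT may impair attachment.

Evidence that this spares RNA is thin. I will rehearse on spares first and compare RNA integrity with and without re-embedding, pooling sections from two or three pieces per extraction.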